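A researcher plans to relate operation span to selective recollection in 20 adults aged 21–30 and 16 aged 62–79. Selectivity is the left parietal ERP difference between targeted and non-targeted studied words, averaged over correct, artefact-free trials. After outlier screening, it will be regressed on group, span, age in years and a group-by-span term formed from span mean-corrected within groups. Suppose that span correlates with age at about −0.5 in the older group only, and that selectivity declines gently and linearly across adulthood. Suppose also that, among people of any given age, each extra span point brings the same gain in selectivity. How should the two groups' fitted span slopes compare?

The two fitted span slopes should be the same apart from sampling error, so the expected group-by-span coefficient is zero.

Selectivity here is the sum of a linear age effect and a common span effect, and the regression contains both. Each slope therefore estimates the gain per span point among people of the same age. Mean-correcting span within groups changes what the group coefficient represents, but leaves the slopes alone.

Could adjusting for age manufacture an interaction, given that age tracks span only in the older group? That would require a misdescribed age effect, such as a decline that steepens late in life, leaving a remainder for span to absorb. Here the decline is linear throughout, so one age term accounts for it. It is omitting age that would slightly steepen the older slope, because that group's low-span members also tend to be its oldest.

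The correlation costs only a little precision. With 20 and 16 participants, the estimates may differ noticeably by chance, but both are centred on the same positive slope.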